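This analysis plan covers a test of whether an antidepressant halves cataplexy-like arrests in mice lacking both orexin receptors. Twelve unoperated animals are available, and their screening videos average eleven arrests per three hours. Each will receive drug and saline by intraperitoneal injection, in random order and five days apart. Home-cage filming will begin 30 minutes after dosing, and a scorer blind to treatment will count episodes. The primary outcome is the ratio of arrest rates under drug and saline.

Control counts can fall almost to zero when mice carry a pontine cannula and are infused shortly before recording. These animals are dosed intraperitoneally, and saline by that route leaves arrests near baseline. We will therefore use the screening rate of eleven as the expected control count.

At that rate, twelve mice should be sufficient to detect a halving, with room for moderate variation between sessions. We will fit a negative binomial model with treatment and period as fixed effects and mouse as a random effect, and report the rate ratio with its 95% confidence interval.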